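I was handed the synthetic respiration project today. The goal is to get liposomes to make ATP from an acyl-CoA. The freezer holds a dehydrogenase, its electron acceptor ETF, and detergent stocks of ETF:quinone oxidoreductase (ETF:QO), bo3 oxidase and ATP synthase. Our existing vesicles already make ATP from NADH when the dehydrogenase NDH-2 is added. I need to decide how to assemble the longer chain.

My shortcut would be dropping ETF:QO onto those vesicles. Electrons would flow, but ATP synthesis can suffer from around 0.5 µM, probably because protons leak. NDH-2 being harmless at 1 µM tells me nothing about this protein. I'll therefore mix ATP synthase, bo3 oxidase and ETF:QO into quinone-containing liposomes in 0.5% cholate, and only then desalt. NADH-driven ATP output should match that of a batch without ETF:QO. Once it does, I'll supply acyl-CoA and count only the ATP that gramicidin abolishes.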